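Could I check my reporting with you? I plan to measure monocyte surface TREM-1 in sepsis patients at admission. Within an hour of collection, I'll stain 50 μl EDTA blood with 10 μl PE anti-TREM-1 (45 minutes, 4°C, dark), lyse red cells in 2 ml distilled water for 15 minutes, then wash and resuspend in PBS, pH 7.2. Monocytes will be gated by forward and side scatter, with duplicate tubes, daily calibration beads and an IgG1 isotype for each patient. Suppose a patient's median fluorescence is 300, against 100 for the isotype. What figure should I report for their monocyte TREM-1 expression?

The arithmetic gives a ratio of 3.0 to the isotype, or a difference of 200 units, but either figure requires that the gated events are intact monocytes. That depends on the lysis step.

Adding 2 ml of water to 60 μl of blood and antibody dilutes the salts about 34-fold, from roughly 290 to below 10 mOsm/kg. Red cells burst within seconds. White cells last somewhat longer because they have spare membrane, and water lysis exploits that gap by restoring isotonicity after roughly 20 to 30 seconds. Fifteen minutes is 30 to 45 times longer. A monocyte can accommodate a few-fold increase in volume, whereas this gradient drives it towards twenty-fold or more, so its membrane reserve runs out long before the PBS arrives. Most of these unfixed cells will rupture or become leaky.

The scatter gate will then hold a depleted mixture of damaged cells, nuclei and debris, with any surviving monocytes unlikely to be representative. Activation or loss of bound antibody could also shift the signal, but both are minor beside destruction of the cells. The controls offer no protection, since beads check only the instrument, and the duplicates and isotype suffer the same damage.

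No monocyte TREM-1 figure should be reported from this protocol. Fresh samples should be lysed with ammonium chloride or a commercial reagent, or with about 20 seconds of water followed immediately by concentrated saline to restore isotonicity. CD14 staining and a viability dye would confirm recovery of intact monocytes. If that preparation gave 300 against 100, the result could be reported as a median fluorescence ratio of 3.0, with both raw values stated.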